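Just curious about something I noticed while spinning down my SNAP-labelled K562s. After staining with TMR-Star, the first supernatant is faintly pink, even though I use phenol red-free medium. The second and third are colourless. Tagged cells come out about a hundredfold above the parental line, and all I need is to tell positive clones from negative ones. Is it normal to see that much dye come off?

Yes, that's normal. TMR-Star is usually used at a few micromolar, which is enough to look faintly pink, and that is a huge excess over the amount of SNAP-tag in the cells. Nearly all the dye therefore stays in the medium and comes off in the first spin. The fraction that has reacted is covalently attached, so you aren't washing away your signal.

With a hundredfold separation from the parental line, you have plenty of room to call positive and negative clones. Keep the protocol as it is, and run parental cells stained and washed the same way alongside each batch to set your negative gate.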